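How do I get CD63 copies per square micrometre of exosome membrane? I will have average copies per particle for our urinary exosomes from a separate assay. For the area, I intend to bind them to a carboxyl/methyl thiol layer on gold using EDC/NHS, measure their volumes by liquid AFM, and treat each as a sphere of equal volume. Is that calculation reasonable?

The geometry is reasonable, but that surface could inflate your density about fourfold. For some exosomes, it yields roughly half the volume-equivalent diameter obtained on poly-L-lysine/glutaraldehyde mica, where they are taller, more numerous and closer to their electron microscopy size. Half the diameter means a quarter of the area.

Incubate fresh mica with 0.01% poly-L-lysine, next 0.2% glutaraldehyde, and finally your exosomes, each for 30 minutes followed by PBS washing. Under PBS, measure height H and tip-corrected half-height width D. Calculate d = (D²H)^(1/3) for each vesicle, and divide your copy number by the mean πd² from mica.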